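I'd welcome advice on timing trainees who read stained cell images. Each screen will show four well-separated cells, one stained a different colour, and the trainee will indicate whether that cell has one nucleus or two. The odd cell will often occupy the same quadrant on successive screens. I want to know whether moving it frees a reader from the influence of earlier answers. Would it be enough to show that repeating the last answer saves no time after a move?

No, because that result is compatible with carryover from earlier screens. In sparse colour pop-out, moving the target virtually removes the benefit of the last response, yet responses from further back still help at other positions. My own suspicion is that each answer is remembered with a location that grows vaguer over time. Your cell displays seem close enough to warrant checking for the same pattern.

For each trainee, subtract repeated-answer from switched-answer times wherever the current and earlier quadrants differ. Do this one screen back, then for two to eight screens back combined, and put group confidence intervals on both. Treat carryover as quadrant-specific only if both exclude a saving you would care about.

Otherwise, fit the full sequence with an accumulation model containing four starting points. Move them towards each answer, most in the target quadrant and less further away, and let those changes decay. Compare AIC against moving all four equally and moving only one, with colour and position priming handled identically.

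Hold off adopting relocation as a safeguard, and add the older screens to your analysis first.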